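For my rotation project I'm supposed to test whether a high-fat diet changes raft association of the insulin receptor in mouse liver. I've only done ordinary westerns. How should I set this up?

I'd float detergent-resistant membranes on sucrose gradients and blot the fractions. Use about six mice per diet, matched for age, sex and fasting, and practice on spare liver first.

Dounce 100 mg liver in detergent-free buffer with protease inhibitors, clear at 1,000 g, then pellet membranes at 100,000 g for an hour. Discard the floating fat, which would otherwise soak up detergent and bias the comparison.

Extract equal protein (about 2 mg) in 1 mL of 1% Triton X-100 for 30 minutes on ice. Mix with 1 mL 80% sucrose, overlay with 6 mL 30% and 3.5 mL 5%, and spin overnight at 39,000 rpm and 4°C in an SW41, with ultracentrifuge training first.

Blot twelve fractions for insulin receptor beta, flotillin (should float) and transferrin receptor (shouldn't), and compare the percentage floating. If Triton dissolves all the receptor, try detergent-free sodium carbonate fractionation.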